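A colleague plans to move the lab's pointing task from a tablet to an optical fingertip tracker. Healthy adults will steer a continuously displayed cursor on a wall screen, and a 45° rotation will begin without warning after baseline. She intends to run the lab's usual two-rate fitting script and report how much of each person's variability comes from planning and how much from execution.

Most people would begin as she does, with one execution variance and one planning variance shared by both states. Changing the tracker does not rescue that assumption. Residual variance increases as people learn this task, and fixed noise cannot reproduce the increase. If the noise actually follows the fast state, her script will credit too much to execution and too little to fast planning.

She should add a parameter κ, making fast planning variance s² + κ²(m² + P), with s² still shared. Here m and P are the fast state's mean and variance as predicted by the model and schedule, independently of the recorded fingertip positions. Scaling by recent error deserves a run too, because the evidence does not yet choose between them.

I would approve the plan once it includes group-averaged residual variance and lag-one autocovariance in 21-trial moving windows, overlaid with predictions. She can retain her script if it captures both around onset. If variance increases and autocovariance decreases, she should vary execution noise. If both increase, she should report the fits with varying planning noise.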